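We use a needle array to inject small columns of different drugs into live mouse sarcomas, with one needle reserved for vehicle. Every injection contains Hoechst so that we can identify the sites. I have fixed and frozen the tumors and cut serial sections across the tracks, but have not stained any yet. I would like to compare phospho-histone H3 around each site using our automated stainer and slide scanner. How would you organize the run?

Scan the Hoechst spots on dry, uncovered sections before the slides enter the stainer. Its first buffer rinse could spread the dye to all nuclei, even though the spots survived fixation and cutting. A scan at the end might then show enlarged sites or uniform blue, whether or not you use DAPI.

To prepare, let the slides warm in a shut box containing desiccant and air-dry them protected from light. If your scanner requires mounted slides, tile the sections on a microscope with an air objective. Include the tumor outline, and verify that the spots match the needle layout before starting the run.

Afterward, register each stained image to its dry counterpart using the tumor border and holes, ignoring the mitotic signal. Transfer the injection centers and calculate positive area over tissue area in equal regions around drug and vehicle sites. Keep those regions much larger than the registration error.

This advice rests on qualitative observations in tumor slices, so image a spare section on either side of a buffer rinse to see what happens in your injected tumors.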